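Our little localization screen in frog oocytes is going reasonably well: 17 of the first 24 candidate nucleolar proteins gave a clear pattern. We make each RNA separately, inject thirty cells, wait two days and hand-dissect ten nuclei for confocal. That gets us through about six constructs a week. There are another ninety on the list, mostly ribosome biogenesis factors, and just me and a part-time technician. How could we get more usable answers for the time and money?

I'd make the RNAs in batches and give each construct a much smaller first look. With 17 of 24 giving clear patterns, the assay works well enough that ten nuclei are usually more than you need.

1. Check the human orthologs in the Human Protein Atlas and OpenCell. Prioritize unknown or conflicting localizations, keeping a few established ones as controls.

2. Prepare 24 RNAs at once. Amplify the promoter, fusion and UTRs by PCR, run 5 to 10 µl capped transcriptions, add a poly(A) tail if needed and clean up with magnetic beads. Check them on one gel and freeze aliquots. This suits a part-time technician.

3. Inject 10 to 12 oocytes per construct with about 5 to 10 ng each, and image three or four nuclei. Each contains hundreds of nucleoli, so spend the saved effort on confirming interesting results in a second frog.

4. Coinject a little red fibrillarin or NPM1 RNA. This identifies failed injections and gives you a landmark for assigning the subcompartment.

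5. Try imaging a few known positives after one night. If they match the two-day patterns, switch. Otherwise, stagger two injection days a week.

6. Mount several nuclei per slide under oil, use saved confocal settings and score as you go. Put unclear constructs aside for one round of retries, blotting for full-length protein and moving the tag to the other end. If a fusion is intact and nuclear but not enriched, try it in embryos before retagging or calling it negative. Some true residents, such as dyskerin, fail to accumulate in the oocyte's already assembled nucleoli, probably because their binding sites are filled.

Dissection and imaging will probably remain the limit, but 15 to 20 constructs a week seems a reasonable target, cutting fifteen weeks to about six. Rerun four solved constructs in the first batch to check that the smaller sample gives the same calls. I wouldn't pool candidates, since nearly every pool would be positive.

If you only need to know whether each protein is nucleolar, transfecting cultured cells in a glass-bottom 96-well plate is faster still, provided your vector has a suitable promoter. You could then reserve oocytes for failures and detailed subnucleolar mapping.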